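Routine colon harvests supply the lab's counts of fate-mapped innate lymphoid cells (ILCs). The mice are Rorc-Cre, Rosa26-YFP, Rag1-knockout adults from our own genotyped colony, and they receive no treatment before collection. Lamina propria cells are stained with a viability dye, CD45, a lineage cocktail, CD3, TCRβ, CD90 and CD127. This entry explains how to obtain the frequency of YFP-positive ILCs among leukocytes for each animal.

In Rorc fate-mapping mice that have T cells, reporter-positive T cells with little surface CD3 or TCRβ can make up roughly 40–80% of the ILC gate, and CD5 exclusion is needed to remove them. These mice lack RAG1 and cannot make mature T cells, so the standard panel is sufficient.

1. Gate live, single, CD45-positive cells. This removes dead cells, doublets and epithelium, and it defines the denominator.
2. Keep events negative for lineage markers, CD3 and TCRβ. Myeloid cells are still present in this strain, so the lineage cocktail remains useful.
3. Select YFP-positive cells against a reporter-negative control, because gut digests can be autofluorescent. View CD90 and CD127 to describe the population.
4. Divide this count by the live, single, CD45-positive count and multiply by 100. Report the percentage directly, without a CD5 stain or correction, because there are no mature T cells to leak in.
5. Name the population fate-mapped ILCs. YFP records past as well as present RORγt expression, so add RORγt staining only if you need to identify current ILC3s.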